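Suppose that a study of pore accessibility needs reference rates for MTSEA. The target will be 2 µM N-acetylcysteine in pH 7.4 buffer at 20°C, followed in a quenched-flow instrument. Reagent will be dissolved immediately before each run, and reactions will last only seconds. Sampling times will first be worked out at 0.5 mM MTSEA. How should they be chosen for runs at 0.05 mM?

Reagent hydrolysis is the familiar concern, but fresh solutions and brief runs make it negligible. More interesting is the prediction of a low-dose response from a high-dose one, which fails whenever some other step has capped the output. In a channel pore, millimolar MTSEA can approach such a cap, apparently because bound reagent waits for a slow rearrangement to uncover the cysteine. Tenfold dilution may then slow modification only twofold.

Such behaviour requires a limiting step that more reagent cannot hasten. N-acetylcysteine is a small molecule free in solution, with no binding pocket and no fold to bury its thiol. The reaction is bimolecular, and MTSEA remains in at least 25-fold excess, so the time constant is 1/(kC), for rate constant k and reagent concentration C. Multiply every sampling time by ten, cover four to five time constants, and fit a single exponential.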